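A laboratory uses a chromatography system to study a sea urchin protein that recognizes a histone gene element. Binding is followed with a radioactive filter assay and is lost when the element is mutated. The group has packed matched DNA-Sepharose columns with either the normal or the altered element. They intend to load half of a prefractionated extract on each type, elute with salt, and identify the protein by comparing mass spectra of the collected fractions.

**1. Why might the standard side-by-side comparison fail to reveal the protein?**

Both resins collect many nonspecific binders, which can obscure a scarce factor. The mutant resin also retains a little of the factor, so absence from the control is an unsafe requirement.

**2. How should the columns be run instead?**

Collect both flow-throughs. Load the mutant column's flow-through onto a fresh wild-type column, and the wild-type column's flow-through onto a fresh mutant column. The first columns trap sticky proteins from both streams, and the first wild-type column removes the factor from the control stream. Wash the second columns identically and elute them with salt steps. Compare the active fraction with its matching control, ranking candidates by spectral counts and distinct peptides.

**3. Support for this strategy is slim, so how can the group tell that it is working?**

Specific filter-binding activity should pass through the first mutant column and be largely removed by the first wild-type column. Of the final eluates, only the wild-type one should be active. Poor depletion calls for more resin in both streams. Substantial retention on mutant resin, or inactivation during two passes, makes the strategy unsuitable.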